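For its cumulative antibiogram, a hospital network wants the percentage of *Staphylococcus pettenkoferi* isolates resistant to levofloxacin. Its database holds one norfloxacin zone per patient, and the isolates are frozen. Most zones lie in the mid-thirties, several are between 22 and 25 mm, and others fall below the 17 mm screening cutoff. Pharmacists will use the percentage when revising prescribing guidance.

Resistance shrinks zones from the species' baseline, here about 36 mm, so resistant isolates can lose over 10 mm and still pass. Among N isolates, the resistant percentage is therefore 100 × (F + P)/N, where F counts resistant isolates failing the screen and P counts those passing. Using the cutoff alone assumes P is zero.

Estimate both counts by measuring levofloxacin minimum inhibitory concentrations for every zone under roughly 30 mm, counting values above 1 mg/L as resistant (EUCAST version 15). That trigger is unvalidated, so also test some larger-zone isolates.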